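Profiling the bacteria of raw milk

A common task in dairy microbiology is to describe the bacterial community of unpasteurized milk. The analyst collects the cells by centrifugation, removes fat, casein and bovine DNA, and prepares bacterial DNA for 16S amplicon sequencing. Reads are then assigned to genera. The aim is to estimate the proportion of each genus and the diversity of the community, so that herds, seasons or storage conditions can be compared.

A sequencing profile represents only the cells that gave up their DNA, and genera differ in how readily they do so. Compared with digestion followed by beating, even vigorous beating alone recovers smaller shares of Staphylococcus and Streptococcus and gives lower Shannon diversity. Amplicon yields can look equally good, so the bias easily passes unnoticed.

The following procedure uses the DNeasy PowerFood Microbial kit.

1. Suspend the pellet in 450 µL Solution MBL containing 100 U mutanolysin and lysozyme. The published lysozyme dose is unclear; adopt 25 µg/mL final and record it.
2. Shake at 350 rpm for 30 minutes at 37 °C.
3. Add 10 µL proteinase K (12.5 mg/mL) and shake for 30 minutes at 55 °C. Longer digestion adds little.
4. Hold at 70 °C for 10 minutes.
5. Beat in a PowerBead tube, cooling on ice for one minute midway through hard treatments.
6. Purify on the column. Add 35 µL PCR-grade water, wait one minute and spin for one minute at 13,000 × g. Omitting beads or column can cut yield severalfold in low-count milk.
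7. Amplify with the fewest cycles that work reliably for the sparsest samples, because extra cycles reduce apparent diversity.

The hardest beating is not necessarily the most accurate. To set step 5, process a whole-cell mock community of staphylococci, streptococci, Gram-negatives and Corynebacterium on a FastPrep-24, using either 10 seconds at 4 m/s or six 30-second runs at 6.5 m/s. Select the setting closer to the known composition.

The evidence is limited and differs among laboratories, and greater evenness does not prove accuracy. Check locally by extracting replicates of one milk with and without digestion. Compare genus proportions, generalized UniFrac distances and effective Shannon diversity, exp(−Σ p ln p), where p is each taxon's proportion. Omit a lysis step only when the differences fall within replicate variation.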